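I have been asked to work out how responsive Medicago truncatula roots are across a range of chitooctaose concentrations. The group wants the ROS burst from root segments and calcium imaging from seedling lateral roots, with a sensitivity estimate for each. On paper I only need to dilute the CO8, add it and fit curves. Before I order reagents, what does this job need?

I should run roots with and without acetazolamide, giving it at 1 mM for 30 minutes first and again at 1 mM in the CO8 solution. The comparison roots get 0.1% DMSO, and I will keep solvent identical throughout.

My reason is that a dilution series fixes only the first moment of exposure. Ten minutes after CO8 goes onto Medicago lateral roots, about half has gone. Chitinases are the main suspects. I cannot just halve my numbers, because pieces four sugars long or longer still signal.

Acetazolamide inhibits chitinases and slows the disappearance, though some continues. It makes calcium oscillations start earlier and at lower doses, and does not set them off alone. It also boosts ROS in primary root segments given 1 µM CO8. I am tempted to credit all that to surviving CO8, but the drug acts on carbonic anhydrases too, and a shift in cell pH could conceivably make roots more reactive to anything.

So my first ROS plate will hold CO8 and flg22, which is not a chitin elicitor, each at a dose giving a clear burst below maximum. I will add blanks and peroxide wells without tissue, and run everything with and without drug at the same pH. A rise confined to CO8 favours preservation, and I keep both conditions. Any change in flg22 or peroxide means I do not use the drug for ROS sensitivity. No change anywhere means I drop it for ROS, without concluding that CO8 is stable. This plate cannot speak for calcium.

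My tissue and volumes may change the rate of loss, so I will take timed samples for a rough look by MALDI-TOF. If CO8 holds level, I can skip the inhibitor.

Otherwise, wherever I use it, I will hand over two estimates in terms of starting dose, one with acetazolamide and one with DMSO, and call neither the true sensitivity.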